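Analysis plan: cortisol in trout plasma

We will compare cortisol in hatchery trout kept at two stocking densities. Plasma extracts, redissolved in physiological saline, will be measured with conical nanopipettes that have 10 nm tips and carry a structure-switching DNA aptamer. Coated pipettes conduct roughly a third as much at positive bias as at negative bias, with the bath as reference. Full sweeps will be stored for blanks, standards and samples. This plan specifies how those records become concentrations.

The threefold difference between polarities shows that these pores rectify, so the two branches should not be equally sensitive. A contracting aptamer layer packs its charge more densely, enlarging the high current and shrinking the low one. It probably also hinders ion movement, shrinking both. The changes reinforce each other on the low-current branch and largely offset each other on the high-current branch. Expansion reverses both. Reading the stronger current could therefore hide a real difference between the fish.

1. Our primary readout will be S = |I_sample|/|I_blank| − 1 at +0.5 V.
2. We will establish the switching direction by quartz crystal microbalance. A frequency rise on binding suggests contraction and predicts negative S. Expansion predicts positive S.
3. We will interpolate concentrations within the range where standards give a graded response, since saturation can occur well below the solution dissociation constant.
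4. We will track r = log10(|I(+0.5 V)|/|I(−0.5 V)|), which should fall with contraction and rise with expansion. Scrambled-sequence pipettes should not respond.

Evidence for this behavior covers few aptamers, so we will compare both polarities in the cortisol standards before analyzing samples.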